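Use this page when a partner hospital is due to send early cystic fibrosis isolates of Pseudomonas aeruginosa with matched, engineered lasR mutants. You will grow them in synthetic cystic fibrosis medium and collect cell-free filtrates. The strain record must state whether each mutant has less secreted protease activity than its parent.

Protease readings arise when a mixture of secreted enzymes digests your chosen substrate, and that choice matters.

1. Compare density-normalized parent and mutant filtrates on skim milk agar or Elastin-Congo Red. Each reveals losses that hide powder azure, for unknown reasons, misses in some clinical backgrounds.
2. Before relying on hide, confirm that it shows the same loss in each background under your conditions, because success with one pair does not transfer.
3. Record a casein or elastin decrease as a loss, since unchanged hide digestion cannot rule one out.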